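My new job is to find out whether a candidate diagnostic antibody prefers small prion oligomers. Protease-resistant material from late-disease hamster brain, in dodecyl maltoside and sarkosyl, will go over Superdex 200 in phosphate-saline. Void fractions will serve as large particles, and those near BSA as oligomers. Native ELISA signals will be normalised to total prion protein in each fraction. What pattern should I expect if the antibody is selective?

Unequal antigen loading is what a reviewer would raise first, and the normalisation answers it. But the design treats order of elution as order of size, for a sticky sample injected in detergent into a buffer without any. If particles attach to the beads and detach when micelles come through, late fractions can hold things just as big as early ones do.

Then my "oligomer" wells would contain large multimers plus detergent. A stronger signal might reflect detergent acting on the epitope or the assay. Equal signals might mean that I never offered the antibody an oligomer. Neither pattern would establish its preference.

Prions prepared like this can run near BSA while mostly sedimenting at hundreds of kilodaltons to megadaltons. Release by micelles is an inference, and other groups' findings are mixed, so I must look for myself. Small oligomers can predominate in early infection or freshly amplified material, but ours is neither. Nor would a small scattering mass reassure me, with micelles in such excess.

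Before coating any plates, I'll rename the fractions by elution volume. I'll run the load and both pools on velocity gradients with monomer and size standards, including a gradient with detergent. I'll also assay before and after 300 kDa ultrafiltration, as support only, since membranes adsorb protein. If the late pool sediments as large multimers, I'll make no claim of oligomer specificity from these fractions.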